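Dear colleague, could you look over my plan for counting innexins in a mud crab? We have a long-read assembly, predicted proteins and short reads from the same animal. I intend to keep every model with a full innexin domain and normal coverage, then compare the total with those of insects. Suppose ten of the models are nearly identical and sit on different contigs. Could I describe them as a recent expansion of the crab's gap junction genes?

Announcing an expansion now could credit the crab with duplicating genes that belong to a virus. In whiteleg shrimp, an integrated nimavirus of about 280 kb occurs in multiple copies, and its innexin-like genes appear to swell the host total. How often that happens in other species isn't established, but your filters would not catch it. Those genes have conserved domains, and separately assembled insertions can each show normal coverage.

Here is my plan.

1. Align the ten contigs against each other and follow the shared sequence to its ends. This matters most, because the unit may span hundreds of kilobases and the nearest neighbours can also look like crab genes.
2. Search the entire block with both proteins and profiles, since some core viral proteins barely resemble those of distant relatives.
3. Call an innexin virus-borne if it lies among several large DNA virus genes, such as those for DNA polymerase, capsid and envelope.
4. Mark it unresolved if its contig is too short to show the surroundings.

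Give viral and unresolved copies their own totals, and take those in distinct, ordinary crab sequence into your paralog analysis.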